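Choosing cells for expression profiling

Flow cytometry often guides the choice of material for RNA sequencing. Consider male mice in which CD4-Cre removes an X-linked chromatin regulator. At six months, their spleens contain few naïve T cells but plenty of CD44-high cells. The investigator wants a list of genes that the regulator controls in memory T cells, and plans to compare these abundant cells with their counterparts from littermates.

The gene list is meaningful only if the sequenced cells are mutant. When deletion puts T cells at a disadvantage, rare undeleted cells can proliferate in their place and become CD44-high. Sequencing them would hide true targets and could misidentify responses to lymphopenia as effects of the regulator.

Before preparing libraries, sort the naïve, CD62L−CD44+ and CD62L+CD44+ fractions of each lineage from young and six-month-old mice. Test each for floxed and deleted alleles by PCR. For mixed fractions, use qPCR to obtain ΔCt, the floxed exon's Ct minus that of an unaffected locus. Subtract the ΔCt of Cre-negative floxed cells to obtain ΔΔCt. Because these males have one copy of the gene, 2^(−ΔΔCt) is the fraction of undeleted cells.

A largely undeleted population reveals that mutants failed to persist or compete, and cannot supply a mutant memory profile. Young mice may provide fully deleted subsets for sequencing, although their CD44-high cells can already have been replaced. To identify targets in true memory cells, delete the gene inducibly after a primary response.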